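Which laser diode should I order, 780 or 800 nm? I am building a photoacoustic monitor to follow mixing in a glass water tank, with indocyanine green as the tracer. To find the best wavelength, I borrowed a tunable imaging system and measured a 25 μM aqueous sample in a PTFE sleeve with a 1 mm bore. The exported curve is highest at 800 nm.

Hold the order until you have viewed the sleeve's cross-section. ICG binds to PTFE and seemingly aggregates, producing a bright rim, more similar band heights and a redshift near 20 nm, although supporting evidence is sparse.

Repeat with identical sleeves of water, copper sulfate and nickel sulfate alongside, matching the absorbers' peak absorbances. Take blank-subtracted means S, walls included, and compute S × A_copper/S_copper per wavelength, where A is cuvette absorbance. Filled sulfate discs and a correct nickel spectrum, beside ringed, shifted ICG, implicate the sleeve. Then choose from the dye's cuvette peak, normally 780 nm.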